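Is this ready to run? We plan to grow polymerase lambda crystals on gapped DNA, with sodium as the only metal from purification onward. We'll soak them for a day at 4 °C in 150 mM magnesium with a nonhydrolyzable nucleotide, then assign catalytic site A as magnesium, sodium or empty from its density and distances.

You are relying on a soak to set a site's contents, which can mislead when an earlier occupant stays put and is left off the list of candidates. In lambda crystals grown in concentrated calcium, site A can remain about 70–80% calcium after a day in magnesium, even with nucleotide-binding site B fully exchanged or plenty of product formed. Those crystals call for testing a calcium/magnesium mixture first.

That requires a source of calcium, however, and yours meet only sodium and magnesium. Your list is complete, so go ahead. Assign magnesium for oxygen distances near 2.1 Å, sodium for about 2.3–2.5 Å, and an empty site where there is no density.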